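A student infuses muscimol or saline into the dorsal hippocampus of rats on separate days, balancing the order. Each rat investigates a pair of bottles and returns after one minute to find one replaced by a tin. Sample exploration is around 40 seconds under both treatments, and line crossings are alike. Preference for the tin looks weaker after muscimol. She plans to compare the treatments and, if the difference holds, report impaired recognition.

**1. When would an infusion make her interpretation unsafe, and does that apply?**

Trouble arises with GABA-A blockade, especially ventrally. There, picrotoxin at a published 150 ng per side, or even 100 ng, can provoke wet dog shakes and cut object sampling without any added stressor. She used muscimol, an agonist that quiets neurons, so that source of seizures is absent. Sampling and movement are also unchanged. Her plan stands.

**2. How should she analyse the times?**

She should compute (novel − familiar)/(novel + familiar) for each session and compare treatments within rats. She should then test the treatment-by-object interaction on raw seconds and examine each object separately. Extra time at the bottle suggests forgetting, while less time at the tin may mean altered novelty processing.

**3. Is one minute too short for the hippocampus to matter?**

No. Dorsal inactivation can impair recognition even at that delay, so she can report a reliable difference as planned. Laboratories disagree on this effect, and she should check its size and confidence interval in her own animals.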